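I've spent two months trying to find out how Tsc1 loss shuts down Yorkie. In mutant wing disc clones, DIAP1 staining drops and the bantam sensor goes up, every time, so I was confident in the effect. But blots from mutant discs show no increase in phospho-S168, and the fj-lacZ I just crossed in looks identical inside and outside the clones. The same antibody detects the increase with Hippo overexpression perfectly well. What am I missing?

Yorkie probably isn't shut down at all. High TOR activity can lower both DIAP1 protein and bantam activity in wing discs without detectably inhibiting Yorkie, which fits your blots and fj-lacZ. DIAP1 appears to fall post-transcriptionally, though the mechanism is unknown. Both oppose apoptosis, so a death-promoting response could lower them together, and their agreement doesn't implicate Yorkie.

Put diap1-lacZ, ex-lacZ and the control sensor lacking bantam sites into the same clones, and confirm that Yorkie knockdown lowers the reporters. Unchanged reporters would argue strongly against Yorkie inhibition. The control sensor checks for increased GFP translation. If only the bantam sensor rises, check bantam-lacZ to separate transcription from microRNA processing or activity. Stain for active caspase too.

Less likely, fj-lacZ could miss a real drop, because beta-galactosidase persists and is also subject to altered translation. Settle that with diap1 and ex RNA in situs. If those fall, examine Yorkie abundance, localization and enhancer occupancy, since inhibition needn't involve S168 and wild-type tissue dilutes mosaic blots.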